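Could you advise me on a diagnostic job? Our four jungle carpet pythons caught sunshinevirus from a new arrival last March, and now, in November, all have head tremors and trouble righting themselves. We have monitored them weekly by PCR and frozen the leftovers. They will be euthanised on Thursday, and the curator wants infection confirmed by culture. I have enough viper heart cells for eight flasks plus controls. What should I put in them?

Give each python's first flask to its archived oral-cloacal swab with the highest qPCR load, even if that dates from spring. Vortex and clarify the fluid, filter it at 0.45 µm, and use antibacterial and antifungal medium. Give the second flask to pooled liver and kidney, homogenised and clarified. The tremors make brain tempting, but this late it is unlikely to yield virus despite its lesions, so send it for histology. Shedding lasts months and fluctuates, which makes choosing the date worthwhile. The evidence is slim, so freeze spares and compare your paired flasks.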